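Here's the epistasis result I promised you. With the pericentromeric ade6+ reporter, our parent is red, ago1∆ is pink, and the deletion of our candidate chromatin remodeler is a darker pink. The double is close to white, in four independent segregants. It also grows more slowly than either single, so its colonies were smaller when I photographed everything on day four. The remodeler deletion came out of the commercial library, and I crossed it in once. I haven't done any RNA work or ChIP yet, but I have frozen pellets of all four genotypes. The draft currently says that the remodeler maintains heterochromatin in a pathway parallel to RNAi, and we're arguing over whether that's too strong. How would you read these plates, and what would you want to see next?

The draft is too strong. The plates suggest an additive defect, but small colonies accumulate less pigment, and color alone doesn't establish heterochromatin loss or maintenance. For now, write that the deletion "enhances the colony color phenotype of ago1∆," provided the endogenous ade6 alleles match.

I'd do these in order:

- Genotype endogenous ade6 in all the strains, since the library brings in M210 or M216. Desilenced colonies tend to be nearly white with M210 but pink with ade6-DN/N, even in clr4∆.
- Use the pellets for RT-qPCR of ade6+, dg and dh, with act1 and no-RT controls, ideally from three cultures each. Make sure the primers distinguish the reporter from endogenous ade6. More RNA in the double than in either single supports enhancement, while ago1∆ levels point toward a growth or pigment effect.
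- Replate beside clr4∆ with the same ade6 allele, since its shade varies between labs, and compare at equal colony size. A double whiter than clr4∆ suggests something beyond heterochromatin loss, such as altered transcription or pigment synthesis. Spot with and without adenine too. True derepression should improve relative growth without it, though this doesn't measure heterochromatin loss.
- Run H3K9me2 ChIP at dg and dh, normalized to H3, using fresh cultures unless the pellets were fixed. Loss of the methylation remaining in ago1∆ would support parallel maintenance. More RNA with unchanged methylation suggests a role downstream of the mark.
- Verify the deletion by PCR and complement or remake it. Four segregants argue against an unlinked library mutation but don't exclude a linked one.

If RNA rises, residual H3K9me2 falls and the remodeler single retains centromeric siRNAs, "parallel to RNAi" is justified.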